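What gets left out when detection needs a strong signal? I've been reading that mammary progenitors, grown singly in gel, are undercounted when only visible organoids are scored. Those making small clones go unseen until the apparently empty wells are replated and produce colonies.

Metabolite mass spectrometry has its own version. A default intensity filter can preserve main ions while deleting the weaker related ions that software needs to work out a compound's mass. In both cases, a respectable overall yield conceals heavy losses in one group.

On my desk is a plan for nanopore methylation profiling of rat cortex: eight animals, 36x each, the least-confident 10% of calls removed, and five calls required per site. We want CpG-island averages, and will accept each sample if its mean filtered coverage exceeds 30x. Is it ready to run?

Here too, a cutoff could strip out one group behind a healthy total. Hard-to-call sites would be my small clones, and mean coverage my reassuring main ions. In humans, about 10% of island sites can vanish under these settings, probably through persistent ambiguity. They seem mostly unmethylated, so my averages might run high. For rats I can only suspect it.

I'll add a count, by island, promoter class and GC bin, of sites that have five calls before filtering but not after. The spectrometrist can begin by switching the filter off, but I don't know that this is safe here. If losses matter, I'll try a looser threshold or another caller and check against bisulfite data.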